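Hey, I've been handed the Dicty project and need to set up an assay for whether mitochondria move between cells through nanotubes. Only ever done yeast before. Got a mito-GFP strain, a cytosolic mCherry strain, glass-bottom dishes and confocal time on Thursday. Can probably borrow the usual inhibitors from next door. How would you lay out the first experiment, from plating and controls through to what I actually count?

I'd use Thursday to ask whether mCherry cells acquire GFP mitochondria at all, and save inhibitors until you have transfer to inhibit. Grow both strains in HL5 with their selection at 22 °C (yeast temperatures are too warm), keeping them below about 4 million cells/ml. On Wednesday, check expression and move them to low-fluorescence medium, since HL5 glows green inside endosomes.

On Thursday, pipette the cells off the plastic, wash, mix 1:1 and plate about 50,000 per cm². Allow 20 to 30 minutes for attachment. Stay in low-fluorescence medium, because plain buffer starts development. Set up duplicate mixed dishes, each strain alone for autofluorescence and bleed-through, and mCherry cells in donor supernatant for uptake of released material. Clear that supernatant with only a gentle spin so it retains debris.

Image live, as fixation breaks thin tubes. Use a 60x or 63x oil objective, sequential channels and 0.5 µm steps through whole cells. Take preselected fields just after attachment, then at two and four hours. Keep the laser low, since Dicty round up under too much light, and scan fast because they crawl. Between time points, film connected pairs every few seconds.

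Your main count is the percentage of mCherry cells with GFP puncta inside them in 3D, scoring about 200 cells per dish blind, with the threshold set on mCherry-only cells. Separately, count bridges above the glass per 100 cells, expecting very few. A far-red membrane dye helps, as mCherry only shows tubes containing red cytoplasm.

The main trap is phagocytosis, because Dicty readily eat dead neighbours. GFP in a vacuole suggests a meal, whereas a mitochondrion filmed crossing a bridge is your best evidence. If you see no transfer, try denser, overnight co-culture. If you do see it, repeat on three days, adding donors separated by a 0.4 µm filter insert, and 50 µM cytochalasin D against matched DMSO. Don't borrow latrunculin as your blocker, since in Dicty it can increase nanotubes, including ones containing mitochondria. Check that cytochalasin suppresses tubes in your medium by imaging 10 µM latrunculin B with and without it, which gives you enough tubes to judge. Cytochalasin also impairs phagocytosis and movement, so it cannot prove the route.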